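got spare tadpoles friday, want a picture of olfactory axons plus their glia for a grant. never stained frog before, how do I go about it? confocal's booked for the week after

I'd do whole-mount immunostaining, with mouse anti-acetylated tubulin for axons and rabbit anti-vimentin for glia. Assuming these are Xenopus, aim for stages 48 to 50. Vimentin shows the spindle-shaped cells wrapping axon bundles, though it may also label fibroblasts. Borrow an antibody proven in frog. Don't rely on sox10-GFP: even with anti-GFP, it can miss the sheath and label only a few round, mostly superficial cells of unknown identity. This may not hold everywhere, so check in your first stack that your label surrounds axon bundles.

- On Friday, euthanize in buffered 0.2% MS-222, fix in 4% PFA for two hours at room temperature, and store in PBS at 4°C.
- On Monday, remove the skin over the nerves and forebrain, since it blocks antibodies and light. Block for two hours in PBS with 0.5% Triton and 5% goat serum.
- Incubate in primaries until Wednesday at 4°C, starting at 1:500 for tubulin and 1:200 for vimentin.
- Wash four times for an hour each, then add cross-adsorbed secondaries (1:500) and DAPI overnight. Put glia in far-red, where autofluorescence is lowest.
- On Thursday, wash again, clear in glycerol and mount dorsal side toward the coverslip, using spacers.

Stain about six, plus a no-primary control. Take a 10x or 20x stack from nose to bulb, then a 40x close-up.

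If your slot is early in the week, dissect and start primaries on Friday to image on Tuesday. Keep a few fixed heads for cryosections in case penetration is poor, and choose albinos if available.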